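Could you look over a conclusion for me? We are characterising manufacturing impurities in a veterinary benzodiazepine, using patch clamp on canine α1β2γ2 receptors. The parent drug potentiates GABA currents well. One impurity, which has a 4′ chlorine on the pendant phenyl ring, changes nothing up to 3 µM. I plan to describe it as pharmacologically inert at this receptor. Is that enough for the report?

The 4′ chlorine catches my eye. Such compounds can potentiate at the benzodiazepine site while inhibiting elsewhere, leaving a flat curve. Block that site and see what remains.

Run 1–3000 nM impurity with and without 3 µM flumazenil, pre-applying both and using GABA near EC10. Check that flumazenil abolishes diazepam potentiation, and use new cells if washout is poor.

Plot I(GABA + flumazenil + impurity) / I(GABA + flumazenil) beside I(GABA + impurity) / I(GABA), correcting both for rundown with time-matched controls. Across at least four independent experiments, look for a concentration-dependent fall in flumazenil, with a plateau confidence interval excluding 1.

If only that curve falls, report no net modulation alone but unmasked inhibition, consistent with opposing actions. If both stay flat, report no detectable modulation under these conditions and examine silent binding by diazepam competition.

Evidence for masking is slim, so don't assume it applies to dogs. Receptors lacking a functional benzodiazepine site offer a check, as they should show the inhibition without flumazenil.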